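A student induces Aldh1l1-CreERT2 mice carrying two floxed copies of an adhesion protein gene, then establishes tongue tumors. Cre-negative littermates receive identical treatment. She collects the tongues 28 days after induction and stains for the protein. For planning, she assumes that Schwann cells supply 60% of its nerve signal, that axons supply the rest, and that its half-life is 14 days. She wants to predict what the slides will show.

Aldh1l1 is present in S100-positive Schwann cells of tumor-bearing tongue, and this astrocyte driver can reduce a floxed protein in tongue nerves.

**1. Should the two genotypes stain equally?**

No. She should expect dimmer nerves in Cre-positive mice, which also rules out using those nerves as an unrecombined control. Support comes from a single protein and does not fix the size of the decrease.

**2. How much signal would remain if half the Schwann cells lost both alleles?**

The remaining fraction is roughly 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share, r the fraction deleted, t the elapsed time and h the half-life. Her assumptions give 1 − 0.6 × 0.5 × 0.75, or about 78%. Plenty of staining can survive successful targeting.

**3. How should she check the prediction?**

She should co-stain Aldh1l1 and S100, outline nerves independently of the target, and compare per-mouse averages of background-subtracted glial intensity. A Cre reporter scored in SOX10-positive cells would test driver activity directly.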